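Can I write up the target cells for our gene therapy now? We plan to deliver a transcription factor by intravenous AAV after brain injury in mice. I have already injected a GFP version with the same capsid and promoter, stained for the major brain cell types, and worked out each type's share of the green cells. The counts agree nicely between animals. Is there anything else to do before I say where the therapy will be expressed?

Yes, repeat the mapping with the actual therapeutic construct in injured mice, at your planned dose, route and time. An intravenous capsid such as PHP.eB enters through endothelium, and both injury and cargo can alter those cells. A reporter can therefore label vessels heavily while the therapy appears mostly in neurons, despite an identical capsid and promoter. A cell type's share can be wrong by more than tenfold. Evidence across vector designs is thin, so run injured and healthy GFP groups alongside to see how large the difference is for yours.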